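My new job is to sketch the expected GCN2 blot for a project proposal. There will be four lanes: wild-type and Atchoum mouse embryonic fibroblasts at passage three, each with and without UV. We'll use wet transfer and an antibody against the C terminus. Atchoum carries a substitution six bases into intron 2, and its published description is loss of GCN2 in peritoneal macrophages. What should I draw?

If I left two lanes empty, I'd be treating an indirect defect as complete removal, on evidence from other cells. Hindering one step in making something often lets a portion through, and a sensitive readout picks that portion up.

I'm reminded of colicin N, an antibacterial protein that needs certain surface sugars to make E. coli leak potassium. Cells lacking an enzyme that supplies a sugar precursor still leak almost normally, possibly because enough receptor gets built anyway.

Here the hindered step is splicing. The two nearly invariant donor bases are untouched, so some normal splicing could persist, or an in-frame skip could give a protein too close to 190 kDa to distinguish. Having promised a blank, I might blame a band on the antibody or on mixed-up cultures.

And Atchoum fibroblasts do show GCN2, irradiated or not, although whether cell type or assay sensitivity explains the macrophage result is unknown. I'll draw bands in all four lanes and label the mutant ones "possibly fainter". I'll also add two lanes of validated exon 12 deletion fibroblasts on the same membrane, and draw those empty. If they come out clean, I'll estimate the remainder by dividing Atchoum's loading-normalized signal by the wild type's.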